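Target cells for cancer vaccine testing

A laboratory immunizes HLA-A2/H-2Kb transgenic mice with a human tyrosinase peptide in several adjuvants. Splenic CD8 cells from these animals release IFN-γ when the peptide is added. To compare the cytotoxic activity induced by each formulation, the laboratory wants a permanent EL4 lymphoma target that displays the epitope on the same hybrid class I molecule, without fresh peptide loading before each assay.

A single-chain trimer suits this purpose, provided its components are chosen for the hybrid. Borrowing mouse β2m and either Y84A or a Y84C disulfide trap from conventional constructs can yield a target that functional T cells ignore. Every vaccine would then appear to induce no cytotoxicity.

The preferred starting molecule contains human β2m and a membrane-anchored heavy chain with native Y84 and the H74L substitution, numbered from the mature sequence. The human β2m leader directly precedes the epitope. A cysteine-free glycine-serine linker of 15 residues connects the epitope to mature β2m, and another of 20 residues connects β2m to the heavy chain. The individual contributions of β2m species and groove residues remain unresolved.

Because support comes from a narrow range of receptors, recognition by vaccine-induced cells must be established directly. First confirm that they kill pulsed EL4 carrying the untethered hybrid. Then verify surface human β2m and compare cognate and irrelevant trimers. Even specific lysis needs cautious interpretation, since abundant tethered peptide can favor weak T cells and reveals nothing about natural tyrosinase processing.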